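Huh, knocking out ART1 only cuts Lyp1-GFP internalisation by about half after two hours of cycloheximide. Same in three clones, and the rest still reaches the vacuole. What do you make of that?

Most likely a second adaptor is doing the rest, and my bet is Art2 (Ecm21). Lyp1 generally uses Art1 in response to lysine but Art2 in response to cycloheximide, so continued uptake in your mutant is expected. Three matching clones argue against a clonal oddity, and arrival in the vacuole suggests that downstream sorting is intact.

The more interesting part is that Art1 accounts for as much as half. The two adaptors may share the job in your background, or lysine in the medium may be adding an Art1-dependent component. Check your recipe, and repeat without lysine if the strain can make its own (BY4742, for example, cannot). Cells lacking Art1 can also start with more Lyp1 at the surface, which distorts percentage comparisons, so look at absolute rim intensity as well as the fraction lost.

I would compare wild type, art1, art2 and the double mutant at 0, 30, 60 and 120 minutes of cycloheximide, with a vehicle control. A time course matters because wild type may finish early, letting a slow mutant catch up by two hours. If you can grow them without lysine, include a lysine addition arm, where art1 alone should give a strong block. If the double mutant keeps its rim in cycloheximide, and each gene on a centromeric plasmid restores its share, you have your answer. Back that up with a GFP blot showing loss of the free GFP band, warming samples at 37°C because boiling aggregates permeases.

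Should the double mutant still internalise Lyp1, try removing the Art2 paralogue Art8 (Csr2), then Bul1 and Bul2. Add an rsp5 hypomorph and an end3 deletion at that stage to confirm that the remainder really is Rsp5-dependent endocytosis.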